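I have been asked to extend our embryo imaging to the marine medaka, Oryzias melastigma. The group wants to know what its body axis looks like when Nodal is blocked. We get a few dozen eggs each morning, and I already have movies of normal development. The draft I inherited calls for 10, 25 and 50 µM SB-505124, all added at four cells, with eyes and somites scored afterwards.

What bothers me is that every well shares one starting stage. That start suits zebrafish, but Japanese medaka disintegrate when dosed before the blastula stage. If this relative behaves similarly, I could lose the entire series and wrongly blame concentration.

My anchor will be what works in Japanese medaka: 7.5 µM added to blastulae, which yields somite loss, severe central nervous system defects and often cyclopia. Even that rests on one strain in one laboratory, and I cannot assume the restriction holds in my species.

So I will cross three starts (4-cell, morula and blastula) with 0, 3.75, 7.5 and 15 µM, matching the solvent throughout and repeating over several mornings. I will stage by appearance, keep the chorions on and leave the drug in. All additions will precede gastrulation, because later ones would miss Nodal's early action.

Each well gets two scores: how many embryos stay intact, and how many of those show the defects at late segmentation. I will adopt a stage that preserves survival and the lowest dose that works consistently.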